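A hasty observer of Hydra would conclude that gadolinium makes its cells drink more, because it multiplies the actin cups that engulf fluid. Yet dye-filled vesicles do not detectably increase. The cups may stall, or the dye may be hidden by poor acidification. Either way, budgeting animals from cup counts leaves too few countable vesicles.

A similar trap awaits geneticists who edit essential bacterial genes and sequence soon afterwards. Damaged mutants are still present, probably living on spare enzyme capacity, and they fade at different rates for different genes. Tolerance is therefore overestimated unevenly. In both cases, an early sign is credited with an outcome that requires more.

**Worked case**

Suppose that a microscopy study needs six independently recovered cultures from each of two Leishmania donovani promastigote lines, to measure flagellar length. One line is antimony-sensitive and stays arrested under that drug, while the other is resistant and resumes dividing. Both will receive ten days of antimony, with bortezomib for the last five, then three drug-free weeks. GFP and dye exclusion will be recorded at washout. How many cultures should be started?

The available measurement comes before the event being budgeted for, so it can count cells that will fail later. Green, dye-excluding parasites correspond to the cups and the lingering mutants, and growing cultures to the final yield. A budget based on staining risks leaving the microscope without samples. As with the genes, the error need not be equal between lines.

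The particulars cannot be deduced. Under this regimen, the sensitive line can stain well yet mostly fail to regrow, while the resistant line looks nearly dead and recovers. The cause is unknown, and the evidence covers few cultures.

Pilot each line on this schedule, with antimony-only controls, and estimate the fraction of cultures regrown at three weeks. Until then, assume roughly 20–25% for the sensitive line and 90% for the resistant one. At 25%, starting 24 cultures delivers six only slightly more than half the time, so start 40 for 95% confidence, and more if the pilot suggests a lower rate. At 90%, start eight.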